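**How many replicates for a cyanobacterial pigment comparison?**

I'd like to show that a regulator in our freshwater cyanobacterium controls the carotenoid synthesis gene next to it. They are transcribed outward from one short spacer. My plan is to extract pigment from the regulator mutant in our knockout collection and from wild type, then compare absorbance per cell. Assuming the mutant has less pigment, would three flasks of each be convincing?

Adding flasks is the natural first move, but it cannot tell you why pigment is low. A regulator knockout can also lack the adjacent gene's promoter and first codons, which very likely shuts that gene down in every flask. The known example is yqhC and yqhD in the E. coli Keio collection. It gives no rate for your collection, but it justifies checking.

Place the construct's homology arms on the wild-type genome, or sequence across both ends of the cassette. Scan both strands of what was replaced for the neighbor's coding sequence, promoter, and ribosome and regulator binding sites. If all survive, run your comparison with an unrelated mutant carrying that cassette.

Otherwise, describe the strain as a combined disruption, even after marker removal. Make a shorter deletion inside the regulator, leave the spacer alone, and sequence the junctions. Measure it alongside the old mutant, wild type, the cassette control, and knockouts of the pigment gene and any co-regulated genes. The regulator alone on a plasmid should rescue the clean mutant.

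Find the deletion's endpoints before you inoculate anything.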